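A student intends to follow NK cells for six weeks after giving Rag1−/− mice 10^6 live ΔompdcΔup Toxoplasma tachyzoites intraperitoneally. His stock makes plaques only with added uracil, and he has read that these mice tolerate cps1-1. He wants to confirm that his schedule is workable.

**What would most people check first?**

They would repeat the uracil-free plaque assay, which detects revertants but misses growth on trace uracil.

**What should he measure instead?**

He should compare both washed strains at zero and 0.25–512 µM uracil in twofold steps, counting parasites per vacuole at 32 hours. Expect ΔompdcΔup to start dividing near 1 µM, about thirtyfold below cps1-1.

**Is six weeks realistic?**

No. Expect roughly tenfold expansion without reversion, and deaths within two to three weeks. Evidence is limited, so he should pilot cps1-1 with humane endpoints before switching.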